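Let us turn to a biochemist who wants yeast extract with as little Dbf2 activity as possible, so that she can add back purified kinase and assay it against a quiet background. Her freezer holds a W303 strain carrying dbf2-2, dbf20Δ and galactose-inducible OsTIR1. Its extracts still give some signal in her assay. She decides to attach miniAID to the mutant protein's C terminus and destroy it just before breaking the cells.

Most of you would tag it straight away, then try a shorter tag when that failed. Yet one repeat kills these cells just as three do, with no inducer present. The enfeebled kinase has no backup and cannot bear the addition.

She must introduce CDC14-TAB6-1 first. This dominant allele loosens Cdc14 from the nucleolus, partly doing Dbf2's job. Cells then tolerate 3×miniAID, while galactose plus auxin still halts proliferation. She should verify depletion by blotting and make her control extracts from bypass strains too, since freed Cdc14 can change phosphorylation.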